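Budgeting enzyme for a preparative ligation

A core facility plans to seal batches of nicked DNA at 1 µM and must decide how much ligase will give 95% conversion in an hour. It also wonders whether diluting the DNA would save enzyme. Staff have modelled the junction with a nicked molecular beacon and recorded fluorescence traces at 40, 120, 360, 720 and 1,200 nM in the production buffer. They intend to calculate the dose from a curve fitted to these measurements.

The dose depends on kcat and Km, so first establish where the beacon measures them faithfully. At high concentrations its fluorescence can lag, lowering apparent rates. An ordinary fit would then understate kcat and overstate the enzyme required, while an inhibition fit could recommend needless dilution. Three of the five existing concentrations are at risk.

1. Rebuild the series below the probable ceiling of about 300 nM, even if it reaches only twice Km. Run eight levels spanning 10–225 nM in triplicate, with saturating ATP and about 1 nM ligase. Use less enzyme if dilute wells deplete quickly.
2. Include 300, 600 and 1,200 nM as probes. The ceiling is poorly documented, its cause is unproven, and yours may differ.
3. Calibrate with dilutions of nicked beacon and of sealed beacon made with one continuous strand. Subtract the nicked slope from the sealed slope to get the conversion factor. Standards cannot be relied on to correct a delay.
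4. Examine every trace, and draw the cutoff safely below the first lag or falling rate.
5. Check any decline with end-labelled, quencher-free DNA across the full range under identical conditions. Stop early, run a urea gel, and compare fraction ligated × substrate concentration, since the fraction alone drops with saturation. Only a decline here supports inhibition, and thus dilution. Restore high wells that show no lag and match the gel.
6. Divide valid initial slopes by the conversion factor, fit v = Vmax[S]/(Km + [S]), and compute kcat = Vmax/[E]. Refit without the top retained level to check stability, and record what was excluded and why. If Km nears the ceiling, switch to gel time courses.
7. If there is no real inhibition, estimate [E] = (S₀ − S + Km ln(S₀/S))/(kcat × t), with S₀ = 1,000 nM, S = 50 nM, t = 60 minutes and kcat per minute.

Allow for errors of tens of percent, because kcat is extrapolated. The dose formula also assumes stable enzyme and no product inhibition, so confirm one small batch by gel.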